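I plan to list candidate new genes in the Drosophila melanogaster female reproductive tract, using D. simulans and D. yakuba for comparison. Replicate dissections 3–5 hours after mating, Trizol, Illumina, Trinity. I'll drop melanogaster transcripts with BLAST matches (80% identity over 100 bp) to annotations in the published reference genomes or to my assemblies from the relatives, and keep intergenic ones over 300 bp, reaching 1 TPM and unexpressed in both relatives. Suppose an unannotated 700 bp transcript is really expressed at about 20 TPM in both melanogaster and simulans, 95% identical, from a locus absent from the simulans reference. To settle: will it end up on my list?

At 700 bp and 20 TPM, the transcript clears the length and expression thresholds in melanogaster, and being unannotated, it may well count as intergenic. Its fate depends on whether I detect its simulans counterpart.

The gap in the simulans reference could make a shared gene look unique to melanogaster. There will be no simulans annotation to match, and reads mapped only to that genome would give no sign of expression. For the gap to put this transcript on my list, though, the comparison with my own simulans assembly would have to fail too.

Trinity builds transcripts directly from reads, so it does not need the locus to be in the reference. Assuming an ordinary library of 20 to 30 million read pairs, a 700 bp transcript at 20 TPM should receive roughly 100 to 300 pairs, giving coverage of some tens-fold before replicates are pooled. That is ample to assemble most or all of it. The simulans samples come from the same tissue at the same time after mating, so the RNA will be there.

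At 95% identity over several hundred bases, the resulting contig will far exceed my cutoff of 80% over 100 bp. Even a partial assembly would be enough, whatever happens in yakuba.

The transcript will match my simulans assembly and be dropped, so it will not end up on my list.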